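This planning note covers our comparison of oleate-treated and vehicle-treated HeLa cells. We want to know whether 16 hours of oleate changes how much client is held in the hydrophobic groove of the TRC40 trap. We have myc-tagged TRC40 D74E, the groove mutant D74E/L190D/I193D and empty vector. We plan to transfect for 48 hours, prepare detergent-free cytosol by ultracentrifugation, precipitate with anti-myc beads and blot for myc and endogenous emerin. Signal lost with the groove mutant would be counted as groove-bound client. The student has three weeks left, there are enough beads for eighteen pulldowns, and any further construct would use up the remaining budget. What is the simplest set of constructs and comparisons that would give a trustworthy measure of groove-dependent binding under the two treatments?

My first concern is whether the groove mutant differs from the trap in anything besides client binding. Both carry D74E and myc, so the ATPase defect and capture method are matched. The added aspartates could reduce expression or solubility, but the planned myc blot will reveal that and allow normalization for modest differences.

Could the mutant look clean while the trap signal is spurious? Oleate produces lipid droplets, which float during ultracentrifugation, and without detergent they might carry membrane-associated emerin onto the beads. A mutant tested only in vehicle would miss this. Tested under both treatments, alongside empty vector, it should expose general carryover. Groove-dependent capture of droplets remains conceivable, so I would keep them out of the sample.

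The trap may also retain emerin in the cytosol, leaving less in the mutant's input. That would be a consequence of the binding being measured, so I would not divide by cytosolic emerin, which could cancel a real effect.

Might the mutant pair with endogenous TRC40 and retain some client? Possibly, and that would make the subtraction conservative. Empty vector will show whether there is any residual binding to worry about, so I see no reason to buy another construct.

I would therefore keep your three constructs, each with oleate and matched vehicle, including any BSA carrier, in three independent experiments: 3 × 2 × 3 = 18 pulldowns. Within each experiment, calculate emerin per recovered myc, subtract the mutant from the trap for each treatment, and compare those differences. Draw the cytosol from beneath the floating lipid, and blot whole-cell emerin in case oleate changes its abundance.

I expect clear recovery with the trap and little with either control. I am fairly confident this will measure groove-dependent emerin binding, though three replicates may miss a small oleate effect, and other clients could behave differently.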